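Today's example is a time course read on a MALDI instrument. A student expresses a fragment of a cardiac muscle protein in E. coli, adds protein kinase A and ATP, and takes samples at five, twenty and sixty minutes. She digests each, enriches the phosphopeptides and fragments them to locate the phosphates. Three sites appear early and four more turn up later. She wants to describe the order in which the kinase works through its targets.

A hasty account would announce four slow targets, although some may need no added kinase. Substrate from bacteria can give background phosphosites that flicker between measurements, so a late appearance proves little, as does one clean control. At each time, she needs at least three kinase reactions and three with only the same substrate and ATP, all digested, enriched and measured alike. She should normalise intensities to a spiked standard and order only those sites that reproducibly exceed the controls. Findings differ between laboratories, so let your own controls show whether this affects you.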